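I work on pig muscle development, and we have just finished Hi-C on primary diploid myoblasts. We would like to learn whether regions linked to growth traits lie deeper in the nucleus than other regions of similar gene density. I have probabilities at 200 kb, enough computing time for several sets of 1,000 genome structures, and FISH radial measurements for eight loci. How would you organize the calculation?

Start with a final interchromosomal cutoff of about 0.002, chosen apart from the one used within chromosomes. That admits contacts expected in only two of your structures. Scarce as each is, their combined effect places the chromosomes, and stopping at 0.01 or 0.008 could put your growth regions at the wrong depth.

Lower the cutoff stepwise, cycling between contact allocation and coordinate optimization to convergence at every level. Finish the descent even if hardly any restraints are violated, since that score ignores excluded contacts. Then inspect radial profiles and A/B separation. If the last levels differ more than independent runs do, your answer remains sensitive to the cutoff.

The recommended value has only narrow support from simulation, so I would confirm it for your setup. Treat one pig population as the truth, compute its contact map, and reconstruct it in triplicate at several cutoffs. Use one that restores the true radial profiles.

Keep the eight FISH loci out of the fit, and check their predicted depths before comparing your two groups of regions.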